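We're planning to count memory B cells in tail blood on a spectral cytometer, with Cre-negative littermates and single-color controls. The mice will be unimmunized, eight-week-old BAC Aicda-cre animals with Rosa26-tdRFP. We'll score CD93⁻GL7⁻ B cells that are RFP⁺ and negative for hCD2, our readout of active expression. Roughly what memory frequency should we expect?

**Reply:** Most people would ask about autofluorescence, but your littermates and single-color controls cover that. My concern is that a real signal is being equated with a single identity. Markers often turn out to be shared when someone examines a new population, and everything sharing them gets misnamed. In human liver, for example, the "monocyte" marker CD14 also appears on genuine T cells.

Your label may be shared with naive cells. Aicda-cre can fire during B cell development, and those cells remain red after they lose CD93. In young spleen, some 5–10% of B cells can be labeled, mostly by this route. I suspect that your blood figure will also greatly overstate memory, though blood is a different compartment and even the splenic findings vary between labs.

Littermates without Cre cannot show this. Take spleens from a few Cre-positive mice and compare the labeled fraction of transitional T2 cells with that of mature B cells in their blood. If the two are close, development could account for most of your count. Add IgM, IgD, IgG and IgA to the panel, and report the labeled, switched cells as memory, noting that true IgM memory is left out.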